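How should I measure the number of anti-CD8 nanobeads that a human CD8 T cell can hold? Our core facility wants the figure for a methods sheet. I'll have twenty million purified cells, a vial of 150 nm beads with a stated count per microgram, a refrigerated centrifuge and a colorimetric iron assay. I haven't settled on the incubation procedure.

Best answer. Measuring a capacity requires the material being loaded to remain in excess, and a stated count tells you only how much is present. If its units vary in reactivity, the useful ones can become limiting while the count barely falls.

Antibody-coated beads probably vary in this way. The obvious experiment, one large dose followed to a plateau, could therefore put a number on your sheet that describes the dose more than the cell.

That first plateau can be two- to threefold too low, even with only a twentieth of the beads bound, so renew the beads until loading stops rising. For each sample, suspend a million cells in 100 µL of cold PBS with BSA and add 70,000–200,000 beads per cell. Incubate for 30 minutes at 4°C, pellet at 300 × g for 10 minutes, discard the supernatant and add fresh beads. Stop parallel samples after one to five rounds, wash twice, and assay against bead standards containing cells. Include antigen-negative cells, and a single incubation matched for total dose and time. Publish the value at which extra rounds add nothing, and label any one-round figure as an apparent plateau at its dose.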